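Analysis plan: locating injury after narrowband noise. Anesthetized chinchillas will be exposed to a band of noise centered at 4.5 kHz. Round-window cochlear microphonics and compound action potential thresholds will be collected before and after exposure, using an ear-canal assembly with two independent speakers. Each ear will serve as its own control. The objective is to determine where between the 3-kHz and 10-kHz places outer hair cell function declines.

The primary outcome will be the change in residual level. The residual is the complex probe-frequency response to a 30 dB SPL probe minus that obtained with a 55 dB SPL suppressor added. Louder suppressors could hide lost amplification.

Suppressors will span 3–10 kHz at 2.1 times the probe frequency. Changes will be indexed by suppressor frequency, because that tone determines which cells are sampled. Their currents add nearly in phase, so residuals should lie about 8 dB below the probe-alone response.

Nearly equal frequencies will not be the primary condition. They sample currents that largely cancel, leaving residuals about 18 dB down at 4 kHz even when spectral ripples are evident. Preserving signal-to-noise ratio would take roughly 125-fold averaging, against the 13-fold budgeted here.

Noise will be half the difference between repeats. Included baselines must exceed it by 6 dB and repeat within 5 dB. Steep phase slopes for probes under 2 kHz will be flagged as possibly neural.

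Because supporting evidence is limited, localization will be checked against a second ratio and the action potential threshold shifts.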